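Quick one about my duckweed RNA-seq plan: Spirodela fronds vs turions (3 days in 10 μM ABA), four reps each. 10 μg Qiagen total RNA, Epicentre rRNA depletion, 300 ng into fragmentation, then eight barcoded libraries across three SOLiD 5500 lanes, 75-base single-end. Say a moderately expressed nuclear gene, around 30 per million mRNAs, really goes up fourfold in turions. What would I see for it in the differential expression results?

You should see it called clearly as upregulated in turions, with a log2 fold change near 2 and an adjusted P value comfortably below 0.05.

Three lanes shared among eight libraries should give you a few tens of millions of reads each. Some won't map, and rRNA-depleted plant libraries lose a fair share to chloroplast transcripts and leftover rRNA. Even if only 5–10 million per library land on nuclear mRNAs, a gene of average length at 30 per million gets roughly 150–300 reads in each frond sample and 600–1,200 in each turion sample. Those losses therefore leave you plenty.

At those counts, sampling noise is only about 3–8% per library, so variation between cultures will dominate. If that is a fairly typical 20–30%, four replicates per group give a standard error of roughly 0.2–0.3 on the log2 fold change, which is small beside an effect of 2. Single-end 75-base reads are ample for counting a gene with reasonably unique sequence.

Map with a colour-space-aware aligner and run the raw nuclear gene counts through DESeq2 or edgeR, so that any difference in chloroplast content doesn't affect the scaling. Expect an estimate somewhere around three- to fivefold, with all four turion samples sitting above all four frond samples.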